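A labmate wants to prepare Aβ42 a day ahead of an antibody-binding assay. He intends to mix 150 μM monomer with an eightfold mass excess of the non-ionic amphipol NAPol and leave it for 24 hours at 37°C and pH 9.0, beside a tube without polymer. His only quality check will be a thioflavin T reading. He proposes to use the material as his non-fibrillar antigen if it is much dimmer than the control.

He should inspect negatively stained grids before using that antigen. This recipe yields abundant fibrils with little thioflavin T fluorescence, so his check would pass unsuitable material.

He can dilute each tube to 15 μM, adsorb 5 μL onto glow-discharged carbon for one minute, and apply 0.75% uranyl formate for another minute. He should then compare several fields of each in the electron microscope.

Is that sure to work? For revealing fibrils in this mixture, microscopy is known to work. It will not tell him how much peptide is fibrillar, or whether the dimness comes from dye interference or reduced fibril mass. A claim of partial inhibition needs a dye-free assay, and the first one to try, pelleting with HPLC, carries no guarantee. It is unvalidated here, so he would have to show that fibrils pellet in NAPol while fresh monomer stays in the supernatant.

For his present purpose, presence is what matters. He should image the sample and reject it as a non-fibrillar antigen if he finds fibrils.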